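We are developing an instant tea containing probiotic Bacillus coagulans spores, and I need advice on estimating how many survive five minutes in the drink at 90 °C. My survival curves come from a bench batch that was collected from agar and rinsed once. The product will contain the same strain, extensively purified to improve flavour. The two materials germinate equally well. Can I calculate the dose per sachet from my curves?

Measure the purified ingredient before fixing the dose, because your bench curves may overstate survival. Purification can lower the wet-heat resistance of Bacillus spores, especially plate-grown ones, while leaving germination unchanged. Evidence comes from only a few strains of other species, so check yours.

Divide two independent harvests into once-rinsed and product-grade portions, keeping counts, refrigeration and preheating alike. Follow viability in the tea at 90 °C. Divide the desired live dose by the lowest five-minute surviving fraction among the product-grade portions, and confirm with a real production lot.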